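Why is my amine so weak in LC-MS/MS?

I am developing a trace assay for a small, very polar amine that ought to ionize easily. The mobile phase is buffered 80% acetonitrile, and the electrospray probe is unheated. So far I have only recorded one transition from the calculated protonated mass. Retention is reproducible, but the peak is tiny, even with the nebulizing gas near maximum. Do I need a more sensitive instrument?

Look 41 m/z units higher in an on-column full scan first. Your amine may be almost entirely [M+ACN+H]⁺. High nebulizing gas can boost overall signal while draining [M+H]⁺, and fast LC flow also favors the adduct. Track both ions while lowering those flows and increasing drying. If the adduct still wins, stop trying to decluster it. Quantify its skeletal fragments, using your labeled standard's adduct as the reference. That can lower the limit severalfold, though it is not established for amines generally, so compare both precursors in low-level matrix spikes.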